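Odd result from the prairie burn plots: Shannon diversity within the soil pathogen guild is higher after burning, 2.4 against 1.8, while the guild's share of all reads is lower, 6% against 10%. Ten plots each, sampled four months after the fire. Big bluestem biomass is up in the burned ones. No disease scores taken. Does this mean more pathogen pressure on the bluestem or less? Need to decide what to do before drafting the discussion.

These results can't establish either. The lower share hints at less pressure, but it could also reflect other fungi increasing. Higher Shannon diversity may just mean that one dominant pathogen declined, and bluestem commonly grows better after fire because of extra light and warmer soil.

Before drafting, the useful steps are these:

1. Split the guild by taxon and separate richness from evenness. Losing one dominant could explain both results, so refit share and diversity without it and report both versions. If the effects vanish, describe them as that taxon's response.
2. Check the leading taxa's known hosts and recalculate for plausible grass pathogens only, keeping any dominant that qualifies. Many guild members won't attack bluestem, and may live on litter, forbs or overlooked moss that the fire removed. Plot notes or photographs can help check this.
3. Rarefy to equal pathogen read counts and confirm that the diversity difference holds, with plots as replicates only if they were burned independently.
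4. Run total fungal qPCR on leftover DNA. Burned soils would need about 1.7 times as much fungal DNA for pathogen abundance to be equal.

If time allows, score root lesions and leaf disease, or grow bluestem with live and sterilised inoculum from each plot. A smaller growth penalty from live burned soil would support reduced pressure, although mycorrhizal benefits also contribute.

Otherwise, if the pattern holds after these checks, the discussion can go ahead with: "Burned plots had a lower relative abundance and higher diversity of putative fungal pathogens. Whether this contributed to greater bluestem biomass remains untested."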